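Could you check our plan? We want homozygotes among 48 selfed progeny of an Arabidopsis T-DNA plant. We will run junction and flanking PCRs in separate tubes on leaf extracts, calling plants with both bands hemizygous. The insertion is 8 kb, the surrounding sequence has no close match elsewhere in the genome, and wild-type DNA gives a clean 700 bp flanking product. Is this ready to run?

Many would worry about one primer pair starving the other, but your separate tubes prevent that.

You are also letting a band's length stand for its identity, which misleads when a related molecule runs alongside. Two fragments of the cell-death protein gasdermin D, for instance, can be measured as one on a blot, overstating activation. In polyploid plants, flanking primers whose target is interrupted on both chromosomes may amplify a same-sized copy from another subgenome, making homozygotes look hemizygous.

That requires a related template, and your locus has none. Go ahead with the usual wild-type and water controls. Score a flanking band alone as wild type, both bands as hemizygous, and a junction band alone as homozygous.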